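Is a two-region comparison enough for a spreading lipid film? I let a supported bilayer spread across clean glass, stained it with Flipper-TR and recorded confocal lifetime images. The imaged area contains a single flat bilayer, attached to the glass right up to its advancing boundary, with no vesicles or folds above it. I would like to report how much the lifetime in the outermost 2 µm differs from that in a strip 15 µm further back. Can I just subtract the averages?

Yes, subtracting the averages answers your question.

The time to distrust that calculation is when you image the bottom of a cell or an adhered vesicle. There the membrane curves up from the glass, and the optical section at the outline collects both attached and free membrane. In cells, free membrane reads roughly 0.25 ns higher, which probably explains why a rim 1–2 µm wide has a long lifetime whether or not the edge advances. One then has to measure beyond the rim or compare with another edge that shares it.

Your film is one sheet, attached all the way to its boundary. It has no free upper membrane to mix into the outer strip, so trimming that strip would only remove the region you care about.

Use the same lifetime fitting settings for both strips, calculate the outer mean minus the inner mean, and repeat on independently prepared films for an uncertainty. Report the answer in nanoseconds. Be careful about translating it into tension, since the relationship can reverse sign in model membranes far from lipid demixing.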